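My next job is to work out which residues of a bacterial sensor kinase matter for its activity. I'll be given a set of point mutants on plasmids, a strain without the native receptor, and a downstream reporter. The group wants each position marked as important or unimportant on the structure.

Ordinarily I'd mark wild-type output as "unimportant," but that can overlook a damaged enzyme. Plasmid-expressed Vibrio harveyi CqsS variants can repress their light reporter fully while autophosphorylating far below wild type, going by repeatable gel bands alone. I don't know that my kinase does this, so I need to look.

I'll purify the normal-looking mutants, incubate them with [γ-32P]ATP, and compare their labeling with wild type at matched protein amounts. Weak labeling earns the description "impaired in vitro." No position gets marked unimportant until it has passed that test too.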